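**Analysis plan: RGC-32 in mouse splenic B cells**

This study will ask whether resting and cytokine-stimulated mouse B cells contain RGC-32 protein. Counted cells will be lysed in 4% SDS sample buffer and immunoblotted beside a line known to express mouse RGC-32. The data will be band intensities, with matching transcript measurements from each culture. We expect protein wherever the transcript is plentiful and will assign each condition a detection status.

A missing expected band will trigger a buffer comparison before any negative call. In human EBV-positive B cell lines, SDS buffer alone can miss RGC-32 that becomes visible with 300 mM NaCl. That benefit is not established in mouse cells, but testing it costs little.

We will divide the cells in question, and the known expresser, into equal pellets. One of each pair will receive standard buffer and the other the same buffer containing 300 mM NaCl, with otherwise identical handling. Equal cell equivalents will share one membrane with a loading control, and only unsaturated exposures will be compared. An even loading control will not be taken as proof of full RGC-32 recovery. Any new band must decrease on knockdown to count as specific.

If salt reproducibly reveals or enhances a specific band, all conditions will be rerun and scored with salt. If the known expresser gives its band and our cells give none in either buffer, we will retain standard buffer, report RGC-32 as undetectable under those conditions, and turn to its synthesis and degradation.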